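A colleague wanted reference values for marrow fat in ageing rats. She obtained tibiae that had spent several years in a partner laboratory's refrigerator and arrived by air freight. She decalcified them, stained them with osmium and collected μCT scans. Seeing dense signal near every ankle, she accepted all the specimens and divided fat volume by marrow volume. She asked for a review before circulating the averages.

Years of storage followed by a flight is the history that matters here. Limited evidence from mice links it to proximal cortical rupture and marrow loss, so check these rats too. Ankle signal survives such damage, and dividing by marrow volume still counts the emptied space. Her reference values could therefore be too low.

She should search coded cross-sections for broken walls with lost marrow, then compare broken and intact bones by region within each age and sex. Leakage predicts lower proximal and total fat with similar distal fat. Only intact bones should supply the proximal and total averages.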